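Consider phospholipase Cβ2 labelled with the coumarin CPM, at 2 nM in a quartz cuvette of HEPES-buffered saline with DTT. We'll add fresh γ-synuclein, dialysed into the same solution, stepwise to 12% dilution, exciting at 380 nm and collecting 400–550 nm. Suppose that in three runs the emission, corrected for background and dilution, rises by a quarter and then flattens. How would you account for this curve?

Let's follow the dye from the enzyme to the final number. CPM is attached covalently to cysteines, and DTT consumes any leftover maleimide, so we shouldn't get fresh labelling during the titration. Dialysis has matched the buffers, so the additions bring essentially only protein.

Next, the enzyme enters the cuvette, where some could stick to the quartz. At 2 nM we have only roughly 0.3 µg per mL, so appreciable loss is possible. Could synuclein push it back into the beam? To give this rise, at least a fifth of the enzyme would have to adsorb and then return during each run. Large adsorbed proteins generally come off slowly and incompletely, and a small acidic protein is a poor displacer on negatively charged quartz. Merely preventing further loss would not raise the signal.

Finally, we collect the light and correct it. Synuclein doesn't absorb appreciably at 380 nm, fresh protein should scatter little, and the water Raman band near 436 nm goes with the background. The dilution correction is only about 12 to 14% and tracks added volume, so even misapplying it wouldn't produce a 25% rise that levels off.

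We are most likely seeing saturable binding of γ-synuclein to PLCβ2. Binding shields or restrains the coumarin, directly or through a conformational change, making it brighter, and the curve flattens as the enzyme becomes occupied. We can fit an apparent Kd, allowing for ligand depletion, although a midpoint near 1 nM would give only an upper limit.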